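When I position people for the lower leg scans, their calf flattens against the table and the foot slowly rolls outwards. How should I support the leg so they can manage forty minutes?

Support the leg at the knee and heel so the calf hangs free, and strap the foot to a footplate. Put firm foam under the lower thigh and knee, giving about 10 to 15 degrees of bend, and a padded cradle under the heel and ankle, high enough that the calf clears the table or coil by a centimetre or two. Avoid pressing into the back of the knee, and spread the load at the heel, which often aches first.

The roll comes from the hip, so put a sandbag against the outer thigh and a broad strap above the knee. Fix the foot to an MR-safe plate with two Velcro straps, at about 10 degrees of plantarflexion unless your protocol needs neutral. Accept a little turnout, since people can't relax while holding their toes upright. If you have no footplate, a vacuum cushion moulded around the foot and ankle works well.

Support the other leg at the same height, add a blanket, and wrap any flexible coil loosely. Before starting, ask them to go completely floppy for a minute and adjust whatever moves. Record the angles and pad heights for repeat visits.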